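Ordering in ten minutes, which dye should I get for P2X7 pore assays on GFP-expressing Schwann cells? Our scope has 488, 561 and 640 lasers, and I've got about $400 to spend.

Get ethidium bromide, as a ready-made 10 mg/mL solution, plus TO-PRO-3 unless the large pore is already validated in your cells. Ethidium is a well-established P2X7 uptake dye, your 561 laser excites it adequately, and its red emission separates well from GFP. It usually costs under $100, though you will need to follow your local mutagen handling and waste rules.

Some cells admit ethidium yet exclude the larger TO-PRO-3, so ethidium alone doesn't establish the large pore. I would skip YO-PRO-1 because it overlaps GFP.

If you don't already have them, budget for a selective antagonist such as A-438079 or A-740003, even if TO-PRO-3 must wait, then BzATP if money remains. ATP is a cheap alternative agonist.

For the first run:

1. Use HEPES-buffered saline without magnesium and with about 0.2 mM calcium, because divalent cations suppress the response. Raise the calcium if cells start lifting.
2. Add 5 µM ethidium, about a 1:5,000 dilution, and record five minutes of baseline, ideally at 37 °C. Go up to 25 µM if the signal is weak.
3. Image sequentially, collecting GFP at 500 to 540 nm with the 488 laser and ethidium at 580 to 650 nm with the 561.
4. Gently add BzATP to 100 to 300 µM or neutralized ATP to 1 to 3 mM, keeping the dye concentration constant. Mouse cells generally need the upper end.
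5. Capture a frame every 30 seconds for 20 minutes and measure the onset and rate of nuclear brightening in GFP-positive cells, excluding any already stained at baseline.
6. Include a vehicle well and one pretreated with 10 µM antagonist for 20 minutes, keeping the antagonist present throughout.

Before starting, permeabilize a spare well with 0.1% Triton X-100 in dye solution to confirm detection. Real uptake will be considerably dimmer, so set your final gain on an agonist-treated well.

Before claiming a large pore, repeat with 1 µM TO-PRO-3 on the 640 laser, comparing both dyes' uptake and onset with a known pore-forming line. If only ethidium enters your cells, report ethidium permeability.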